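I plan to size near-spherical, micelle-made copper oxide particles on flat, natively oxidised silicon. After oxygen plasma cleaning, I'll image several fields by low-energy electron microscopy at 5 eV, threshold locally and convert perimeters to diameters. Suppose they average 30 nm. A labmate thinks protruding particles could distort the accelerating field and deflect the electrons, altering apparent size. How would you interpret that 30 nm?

If the diameter proved wrong despite clean surfaces and agreement between fields, the cause would be something shared by every image. The likeliest step is treating the contrast boundary as the particle's physical edge.

A typical extraction field is roughly 10 kV/mm, so a protrusion 20 nm high perturbs the potential by about 0.2 V, over distances comparable to its own size. Work-function differences and oxide charging can add similar or larger shifts. For 5 eV electrons, this means deflections of a few hundredths of a radian or more, comparable to a typical contrast aperture's acceptance, along with substantial phase shifts. Electrons passing beside the particle therefore contribute a focus-dependent halo. An edge displaced by only 5 nm turns a 20 nm particle into a 30 nm feature, and that is quite plausible here.

Local thresholding corrects uneven illumination but retains the halo. Ragged outlines can further inflate perimeter-derived diameters, though probably by less.

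The labmate's concern therefore holds. The 30 nm is an apparent diameter that probably overestimates the particles, by an amount these images alone cannot establish. Physical size should come from AFM heights on the same sample, which approximate the diameters of near-spheres without lateral tip broadening.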